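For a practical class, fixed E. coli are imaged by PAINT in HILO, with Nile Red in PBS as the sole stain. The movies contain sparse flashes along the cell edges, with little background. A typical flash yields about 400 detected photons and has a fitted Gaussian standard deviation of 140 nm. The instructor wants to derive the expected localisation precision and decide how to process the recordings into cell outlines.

A hasty calculation would take the 140 nm spot width as the positional error, although a spot's centre is known far better than that.

Each photon samples a distribution with standard deviation s. The mean of N independent positions has variance s²/N, so the ideal precision is σ = s/√N. Here that gives 140/√400 = 7 nm. Background, pixelation and camera noise make the real value larger.

It follows that any buffer that raises N lowers σ. This matters for Hoechst conjugates of JF503, JF549 and JF646, which are dimmer in PBS than in 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0. The stain here is Nile Red, which is not one of those rhodamines and fluoresces on entering lipid. That gain cannot be assumed for it, and PBS is its usual imaging buffer.

The class should therefore keep the recordings and proceed normally. Fit the spots, correct drift, and measure the actual precision from nearest neighbours in adjacent frames. Then merge consecutive localisations and trace the outlines.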